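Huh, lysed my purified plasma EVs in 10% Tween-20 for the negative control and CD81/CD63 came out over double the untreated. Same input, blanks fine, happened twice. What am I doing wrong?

Most likely it's just the wrong control. The assay counts anything carrying both CD81 and CD63, and 10% Tween-20 probably splits each vesicle into several fragments that still qualify, so a doubling is unsurprising. Tween can also disperse clumps and reduce losses to plastic.

Instead, sonicate a detergent-free aliquot for about 20 minutes, keeping it cool. The aim is pieces too small to carry both markers, so don't rely on a brief burst.

One small run, in duplicate at equal input from the same prep, should sort it out:

- Sonicators differ, so compare 0, 5, 10, 20 and 30 minutes. Take the shortest time at which signal levels off near blank, ideally down 90% or more. If possible, confirm with single-protein assays that both antigens survive.
- For a detergent alternative, compare untreated, 10% Tween and 1% final Triton X-100, which may or may not remove the signal. Treat for 30 minutes at room temperature, vortexing at the start and end, then dilute all three at least tenfold into assay diluent.
- Include vesicles in 0.05% Tween, which should leave them intact. If that also raises the signal, your untreated sample is probably reading low through sticking or clumping.
- Run each detergent without vesicles at its final assay concentration, unless your blanks already contained it. This checks for background from the detergent itself.
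- Run Tween-treated vesicles with an isotype capture antibody. Signal there points to nonspecific binding, which calls for better blocking or less detergent carryover.

If the signal survives sonication and Triton, try RIPA buffer, since some tetraspanin complexes resist mild detergents. Dilute it well, and check that the final concentration is tolerated in a soluble protein assay if you have one, because impaired antibody binding can pass for lysis. Signal that survives RIPA too suggests protein aggregates or antibody bridging, so try a heterophilic blocker or another size exclusion cleanup.

Purified vesicles in plain PBS are easily lost to tube walls, so if 0.05% Tween raises the signal, your real samples could be reading low too. If so, use low-binding tubes and a diluent with 0.1 to 1% BSA, with or without that trace of Tween, for both samples and calibrators.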